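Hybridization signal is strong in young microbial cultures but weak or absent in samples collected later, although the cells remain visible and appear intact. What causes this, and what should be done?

The likeliest cause is less target, because cells lose ribosomes and many mRNAs as growth slows. Next is poor probe entry through thickened walls, capsules or spore coats. Dead cells can also look intact after losing their RNA.

Run young and old samples together with universal rRNA and nonsense probes, and include a digestion series (for bacteria, 1 to 10 mg/mL lysozyme for 10 to 30 minutes at 37°C). If digestion restores signal, keep the mildest treatment that works. Uniformly dim cells suggest low target, so use multiply labeled probes, HCR or CARD-FISH. Check for death with a viability stain on unfixed culture.

Fix every harvest immediately for the same duration and store in 50% ethanol at −20°C. Spiking in distinguishable young cells gives you a control on each slide.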